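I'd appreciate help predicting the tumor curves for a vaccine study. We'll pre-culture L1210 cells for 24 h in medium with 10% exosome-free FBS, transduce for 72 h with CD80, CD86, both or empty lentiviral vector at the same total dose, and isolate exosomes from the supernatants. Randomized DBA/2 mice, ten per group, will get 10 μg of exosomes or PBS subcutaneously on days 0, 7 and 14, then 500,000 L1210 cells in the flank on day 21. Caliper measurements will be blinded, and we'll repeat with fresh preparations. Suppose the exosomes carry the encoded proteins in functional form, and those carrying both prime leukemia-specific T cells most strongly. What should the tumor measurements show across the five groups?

Your challenge comes a week after the second boost, when primed T cells should be plentiful, and L1210 is syngeneic to DBA/2. Stronger leukemia-specific priming should therefore translate into slower tumor growth.

Transduction could alter exosome size or cargo, but the empty-vector group receives the same total vector dose, and dosing by protein largely offsets changes in yield. To overturn the ranking, a construct-specific change would have to cancel the benefit of costimulation, which conflicts with your premise that the double-positive exosomes prime best.

Residual lentiviral particles could also co-isolate with the exosomes and act as an adjuvant. That contribution should be broadly shared by all four preparations, and washing the cells before collection would reduce it. It could enlarge the difference from PBS, but is unlikely to explain an advantage over empty vector.

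I would expect the fastest growth with PBS, a modest delay with empty-vector exosomes because they still carry L1210 antigens, greater inhibition with CD80 or CD86 alone, and the latest onset and smallest tumors with both. The two single-ligand curves may overlap, and some mice receiving both may remain tumor-free, although delayed growth is the safer prediction. Compare volumes while the PBS group is still intact, since L1210 progresses quickly. Fresh preparations should reproduce the ordering more closely than the absolute volumes.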